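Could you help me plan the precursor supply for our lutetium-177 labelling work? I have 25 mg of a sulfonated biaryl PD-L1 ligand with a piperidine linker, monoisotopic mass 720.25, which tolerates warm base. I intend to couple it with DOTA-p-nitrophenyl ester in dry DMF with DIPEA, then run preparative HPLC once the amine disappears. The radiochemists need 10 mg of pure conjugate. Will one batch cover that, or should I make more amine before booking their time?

When the amine disappears from this coupling, some of your conjugate may be carrying one to three extra p-nitrophenyl groups. Going straight to HPLC discards that material, so deal with it before counting your supply.

After about 48 hours at room temperature, search the LC-MS data using M = amine + 386.18 + 121.02n. Your product has a neutral mass of 1106.43, and the adducts come at 1227.45, 1348.47 and 1469.49. If they are absent, purify directly.

Otherwise, stir at 70 °C for 3 hours before concentrating or acidifying. This clears the adducts in your ligand class, probably by returning them to product. Repeat the LC-MS, looking for product growth as well as adduct loss. For persistent adducts, try longer heating or a little water on an aliquot. Then cool, remove the solvent and purify on C18 in water/acetonitrile with 0.1% TFA.

This route is workable, though not shown to outyield immediate purification. Expect roughly one-third to three-quarters of your theoretical 38 mg, or about 13 to 29 mg. Plan on one batch, with the heating step in the schedule.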